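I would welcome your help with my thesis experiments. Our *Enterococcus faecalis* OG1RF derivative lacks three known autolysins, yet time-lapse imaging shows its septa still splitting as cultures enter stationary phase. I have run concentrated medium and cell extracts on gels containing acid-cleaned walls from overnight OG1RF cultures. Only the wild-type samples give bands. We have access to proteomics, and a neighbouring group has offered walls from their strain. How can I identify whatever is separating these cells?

The most useful change is to make your substrate from poorly cross-linked OG1RF. Wild-type peptidoglycan probably remains in the gel after a weak enzyme cuts it, leaving nothing to see. Your neighbours' walls could be even less sensitive, although strain matching is not always essential.

1. Obtain or make Δ*ponA* Δ*pbpF* Δ*pbpZ* in OG1RF, removing the class A penicillin-binding proteins. For a new construct, verify that the muropeptide profile shifts from oligomers towards monomers.
2. Take substrate cells at an OD600 of around 0.3. Exponential-phase walls can be easier to digest even for enzymes found in stationary phase.
3. Wash and autoclave the whole cells. Reserve half, and strip the rest with trichloroetic acid (TCA, properly trichloroacetic acid) before washing again. Never rely solely on acid-cleaned material, since removing polymers can abolish an activity as well as improve one.
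4. Put each preparation into a separate resolving gel, starting at 0.2% weight/volume. Make two equivalent gels from wild-type cells.
5. Run extracts and overnight supernatants from OG1RF and your autolysin mutant on all four. Around 20 µL of supernatant may be enough.
6. Allow 72 hours of renaturation at 37°C in 25 mM Tris-HCl, pH 7.5, containing 0.1% Triton. Try 36 hours when comparing band strengths. Stain using 1% methylene blue in 0.01% potassium hydroxide.
7. If a band appears, give your proteomics facility the corresponding region from a substrate-free gel. Hydrolases can comigrate, so delete each candidate regardless of abundance. The band should vanish and then return with complementation.
8. Purify that protein and assay it in solution against both native and stripped OG1RF walls.

Keep the wild-type gels, because the role of cross-linking is likely rather than proven, and the evidence covers only one muramidase. If everything stays blue, your enzyme may simply need a partner or fail to refold.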